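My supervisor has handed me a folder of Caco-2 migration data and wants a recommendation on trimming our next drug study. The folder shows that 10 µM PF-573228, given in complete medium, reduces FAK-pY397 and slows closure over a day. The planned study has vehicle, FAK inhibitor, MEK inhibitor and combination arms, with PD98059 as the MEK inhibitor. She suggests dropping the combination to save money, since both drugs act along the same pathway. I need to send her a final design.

First I must measure which way ERK moves under each drug, at one hour and at 24 hours. Calling the combination redundant assumes that the FAK inhibitor already suppresses ERK. In Caco-2 cells it can do the opposite, producing an overshoot that begins within the hour and is still present a day later, although pY397 and migration are down. Other cell types can show suppression or no response, so our cultures have to settle this.

I will pair every harvest with vehicle and blot both kinases, using pY397 to confirm FAK inhibition. My fold change will be treated phospho/total over vehicle phospho/total, tested two-sided, with replication based on a pilot. PD98059 needs both times too, because its early suppression can rebound above baseline. If it does, I will sample in between.

If PF-573228 raises phospho-ERK, I will recommend keeping the combination, which then asks a distinct question. I will also budget for several doses and a FAK knockdown before we attribute the rise to feedback.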